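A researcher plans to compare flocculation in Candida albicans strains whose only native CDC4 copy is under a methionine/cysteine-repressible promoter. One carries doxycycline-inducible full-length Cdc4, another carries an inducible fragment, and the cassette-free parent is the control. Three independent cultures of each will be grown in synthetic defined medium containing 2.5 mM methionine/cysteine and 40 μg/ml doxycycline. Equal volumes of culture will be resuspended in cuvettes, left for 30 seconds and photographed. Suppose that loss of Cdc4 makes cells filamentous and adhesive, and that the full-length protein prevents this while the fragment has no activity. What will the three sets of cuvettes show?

The samples are matched by volume, so their cell densities may differ, and denser suspensions can clump faster. Could that mimic flocculation here? Separate yeast cells sink at roughly a few micrometres per second at most, so even a dense suspension will barely move in 30 seconds. Visible settling in that time requires large aggregates. The rescued strain should also grow at least as well as the Cdc4-depleted strains, so any density difference would tend to work against the expected contrast.

Methionine and cysteine will shut off native CDC4 in all three strains, leaving the outcome to whatever doxycycline induces. The parent has no replacement Cdc4, so its adhesive filaments will form flocs that sink, leaving clearer liquid above a sediment. The fragment supplies no activity, so that strain will flocculate and settle much like the parent. The strain expressing full-length Cdc4 will remain mostly in yeast form, and its cuvettes will stay evenly turbid with little sediment. This pattern should hold across the three cultures of each strain.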